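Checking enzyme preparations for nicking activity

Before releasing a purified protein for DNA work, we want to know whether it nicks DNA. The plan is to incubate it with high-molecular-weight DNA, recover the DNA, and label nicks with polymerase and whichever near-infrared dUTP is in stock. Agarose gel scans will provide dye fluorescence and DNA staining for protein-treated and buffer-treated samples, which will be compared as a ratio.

1. For each dye batch, prepare DNA with the normal amount of dye and no polymerase. Stocks can contain fluorescent impurities that run at or near the DNA, so a band alone doesn't demonstrate labeling. Limited experience on 1% agarose-TBE shows this consistently for CF680R-dUTP and in some Atto680-dUTP batches. Other dyes and gels need checking too.

2. Run that control unpurified beside the labeled buffer-treated sample, normally your weakest. Background common to both samples pushes their ratio toward one and could let a nicking preparation pass.

3. With CF680R, or whenever the control isn't negligible, pass all stopped reactions through P30 gel-filtration spin columns. Electrophoresis alone leaves comigrating material in the band. Otherwise, load directly.

4. When using columns, put a no-polymerase control through one to verify the cleanup. If it still shows background, try another batch or dye.

5. Scan at 700 nm, stain, and divide fluorescence by band DNA to correct for losses. Judge the protein only from runs whose identically handled control is negligible beside the weakest sample.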